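Wide-angle X-ray scattering is supposed to tell you whether peptides have formed β-sheets: you look for a peak at 4.8 Å. Yet certain fibrils contain sheets and give no such peak, possibly because their packing is slanted. When a test depends on one hallmark, a different arrangement can pass for disappearance.

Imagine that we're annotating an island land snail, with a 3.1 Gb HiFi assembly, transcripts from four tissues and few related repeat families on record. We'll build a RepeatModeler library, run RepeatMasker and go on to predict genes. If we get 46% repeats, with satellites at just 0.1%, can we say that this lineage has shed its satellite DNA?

Notice that we'd be claiming a loss from one detector's silence, when a form it isn't tuned to produces silence too. The satellite row is our missing peak. The library is aimed at scattered elements and the built-in tandem search at short units, so long arrays are our oddly packed sheets. We could announce their loss from a genome full of them.

So no, we can't. These programs can miss most tandem repeats, and on limited evidence from slugs, the omission can reach roughly a quarter of an assembly. Hardmask the interspersed repeats in a copy, and give that to Tandem Repeats Finder. Combine both sets of intervals, counting each base once. That gives you your total and your softmask. Then get a second opinion on classes from HiTE, and quote ranges, however well the interspersed totals match.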